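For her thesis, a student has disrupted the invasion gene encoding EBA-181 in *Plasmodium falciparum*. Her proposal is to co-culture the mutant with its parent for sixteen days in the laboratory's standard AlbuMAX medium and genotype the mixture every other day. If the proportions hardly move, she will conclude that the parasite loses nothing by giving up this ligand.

**1. Would steady proportions justify her conclusion?**

They would not. A ligand's loss can be barely measurable in AlbuMAX yet cost several times more in human serum.

**2. What should she change?**

She should acclimate each line separately to each supplement for two cycles, then run simultaneous, replicated 1:1 competitions in 10% serum and 0.5% AlbuMAX II, with everything else matched.

**3. How will she know whether the supplement matters?**

Evidence across ligands is sparse, so she must compare the two slopes of ln(mutant/parent) against cycle. Each slope, with its sign reversed, gives that medium's cost.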